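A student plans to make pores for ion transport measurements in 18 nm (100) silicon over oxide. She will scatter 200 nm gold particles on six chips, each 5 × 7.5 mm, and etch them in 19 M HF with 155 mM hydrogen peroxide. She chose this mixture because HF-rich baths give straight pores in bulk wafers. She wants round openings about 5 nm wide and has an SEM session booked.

**1. What shape will her planned bath produce?**

It will produce slits, less than 10 nm wide and as much as several micrometers long. Abundant HF does not stop the gold from moving sideways in this film, and her mixture holds about eight times too much peroxide.

**2. How should she etch instead?**

She should leave HF near 19 M and bring peroxide down to about 20 mM, since even 40 mM does not give round pores dependably. Under full HF precautions, as small splashes on skin can be fatal, she mixes fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume. Each chip, taped on the back, receives 20 µL for 60 seconds. This leaves pores about 4–5 nm wide.

**3. How should she judge the images?**

She should search fields several micrometers across for the 200–300 nm circular oxide undercuts that mark pores. If slits replace pores, halving the peroxide at unchanged HF is worth an attempt, with a check that pores still open. If she sees pores with occasional tracks alongside, she should keep the recipe.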